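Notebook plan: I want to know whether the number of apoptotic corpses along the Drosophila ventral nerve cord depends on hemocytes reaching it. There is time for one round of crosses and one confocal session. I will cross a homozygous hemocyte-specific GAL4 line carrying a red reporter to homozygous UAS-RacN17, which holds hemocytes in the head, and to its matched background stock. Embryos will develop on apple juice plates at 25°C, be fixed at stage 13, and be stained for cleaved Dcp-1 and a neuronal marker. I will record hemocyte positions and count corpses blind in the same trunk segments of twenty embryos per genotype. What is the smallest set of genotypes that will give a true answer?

Start with what each parent contributes besides its intended job. The driver brings GAL4 and a red protein, either of which might burden a hemocyte, but both sets of offspring inherit one copy of each, so that burden cancels. Because the transgenic parents are homozygous, every embryo has the intended genotype.

The UAS chromosome brings an insertion site and possibly a little expression without GAL4. A third cross would test this, but the insertion is heterozygous, its background is matched, and faint leakage is unlikely to alter cell death in the cord. That does not justify a share of your only confocal session.

RacN17 also impairs engulfment. This would matter if you were comparing how well hemocytes eat after arriving, but cells held in the head cannot eat trunk corpses anyway, and your position records will show whether they stayed there. Hemocytes also supply matrix and help the cord condense. Condensation mostly comes after stage 13, and counting by segment protects you against differences in length. Any lost survival signal is still a consequence of their failing to arrive, which is what you are asking about. Glia may clear some corpses and shrink the difference, but they are present in both groups.

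Finally, the antibody can label dying cells even after they have been swallowed. Control hemocytes beside the cord may therefore contain signal, so the count depends on where you draw the boundary. The neuronal marker lets you draw it identically in both groups, without referring to the red channel, which would give away the genotype.

Use the two genotypes you planned: driver with reporter crossed to UAS-RacN17, and the same driver crossed to the matched background. Count within one fixed boundary with the red channel hidden. I am fairly confident this will tell you whether corpse number at stage 13 depends appreciably on hemocytes arriving.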